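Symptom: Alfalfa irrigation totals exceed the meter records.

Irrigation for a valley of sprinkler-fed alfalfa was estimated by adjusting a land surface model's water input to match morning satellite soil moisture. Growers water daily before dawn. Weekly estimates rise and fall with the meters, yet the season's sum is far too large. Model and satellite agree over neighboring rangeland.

Check whether the model spreads irrigation across all 24 hours. That can make its soil persistently drier than pulses would, beyond any sampling-time effect. An offset of merely 0.01 cm³/cm³ can change retrieved water by 20% or more, so an excess of about half can accompany excellent correlation.

Refit with water confined to the growers' hours. If those are uncertain, report the range across plausible schedules. Support for this cause is mixed, so verify it: generate synthetic observations from known predawn irrigation, retrieve under both schedules, and compare seasonal bias.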